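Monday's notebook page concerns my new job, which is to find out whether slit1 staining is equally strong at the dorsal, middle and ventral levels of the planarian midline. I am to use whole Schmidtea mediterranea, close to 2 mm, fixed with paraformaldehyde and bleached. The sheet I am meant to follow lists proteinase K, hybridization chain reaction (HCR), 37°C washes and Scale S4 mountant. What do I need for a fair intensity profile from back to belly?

Each point on my profile arises when probes bind slit1 RNA, fluorescent hairpins assemble on them, and the light gets back out to the objective. A dip in the middle could therefore reflect the preparation as easily as the gene.

That makes pretreatment central. In small bleached worms of this species, the depigmenting solution DEEP-Clear S1 gives a distinctly brighter and more uniform interior. I'll substitute it for the protease, for 30 minutes at 37°C, since combining them offers no benefit. Whether it lets reagents in or partly just makes tissue clearer remains open, and my choice is the same either way.

I'll still hybridize at 37°C, but my four 30-minute probe washes will be at 23°C, which approximately triples slit1 signal in these animals.

The sheet's last line would ruin everything, because Scale S4 extinguishes their HCR fluorescence. After overnight amplification, washing and post-fixation, I'll mount in 80% glycerol. I'll then measure individual planes at unchanged settings, as a maximum projection could conceal a faint center.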